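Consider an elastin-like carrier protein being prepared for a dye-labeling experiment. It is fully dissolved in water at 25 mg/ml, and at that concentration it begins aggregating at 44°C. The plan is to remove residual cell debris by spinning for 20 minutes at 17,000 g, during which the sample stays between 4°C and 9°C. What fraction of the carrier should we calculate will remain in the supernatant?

Recovery equals one minus the fraction pelleted, and that fraction depends on how much protein can settle and how long it spins. For a hydrophobic elastin-like protein that starts aggregating near 4°C, the loss grows with time, which justifies starting with a chilled 2-minute spin and saving the pellet. Here the carrier starts fully dissolved and stays at least 35 degrees below its transition. The amount able to settle is therefore essentially zero, so recovery is close to one at either duration. Use the planned 20 minutes.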